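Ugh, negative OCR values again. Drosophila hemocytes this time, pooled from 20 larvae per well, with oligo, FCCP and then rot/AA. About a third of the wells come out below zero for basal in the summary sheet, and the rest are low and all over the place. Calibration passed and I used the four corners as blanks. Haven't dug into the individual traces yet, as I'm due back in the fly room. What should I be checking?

Most likely you have too few attached hemocytes and are measuring near the noise floor. The summary's basal value is baseline OCR minus the rate after rot/AA, so two small, noisy numbers can easily give a negative.

Open the traces first. If baseline is under roughly 20 pmol/min on a 96-well instrument and barely responds to injections, it's low signal. If baseline is decent but rises or stays put after rot/AA, check that the ports emptied and try fresh inhibitors. If OCR is already negative before injections, view the four blanks individually with background correction off, and exclude any clear outlier, since one bubble can shift the whole plate.

Next time, count the cells and try 50,000, 100,000 and 200,000 per well, even if that means fewer wells. Bleed wandering third instars into cold Schneider's, plate on Cell-Tak or concanavalin A, spin at 200 g for a minute without the brake, and allow 30 minutes to attach. Wash gently into assay medium and look at the wells before and after the run to catch cell loss. Run near 25 °C, which may need the heater off and a cool room.

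If you can't collect enough cells, pool into a few good wells and measure just baseline and rot/AA, or switch to TMRE imaging if membrane potential would answer your question.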